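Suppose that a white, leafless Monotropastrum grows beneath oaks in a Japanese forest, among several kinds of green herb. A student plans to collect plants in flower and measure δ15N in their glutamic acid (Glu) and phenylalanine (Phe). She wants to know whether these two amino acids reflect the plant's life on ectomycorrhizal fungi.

Compare each amino acid separately with its value in neighbouring autotrophs. Fully fungus-fed plants are enriched by roughly 10‰ in both, or nearer 15‰ with ectomycorrhizal partners. The usual trophic position equation subtracts Phe from Glu, cancelling the enrichment and making them resemble producers.

Collect fungus-free shoots and several autotrophs in replicated 2 × 2 m plots. For each compound, calculate ε = δ15N(target) − mean δ15N(plot autotrophs). The chemical form in which the nitrogen arrives remains unsettled. When both values clearly exceed the reference scatter, report enrichment consistent with fungal nitrogen.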